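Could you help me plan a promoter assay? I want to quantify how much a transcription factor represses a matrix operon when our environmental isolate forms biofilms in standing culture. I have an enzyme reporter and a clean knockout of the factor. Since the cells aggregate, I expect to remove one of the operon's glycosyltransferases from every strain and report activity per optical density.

Keep the aggregating strains in the design, because removing matrix can change the effect you want to quantify. The known example is Vibrio fischeri ES114 in static LBS with calcium, where a litR knockout gives around double the sypA signal without sypQ and scarcely more with it. Your isolate needs its own check.

1. Grow the parent, factor knockout, matrix knockout and double knockout under your biofilm conditions, alongside a promoterless control.
2. Assay a routine aliquot from each.
3. Lyse all remaining material, including surface films and anything on the glass. Confirm breakage microscopically, then measure activity per unit protein. This is the first thing to try against sampling bias, though its accuracy has not been established.
4. Within each background, divide activity without the factor by activity with it.

Repeat with better lysis or sensitivity if clumps persist or signals sit near the control. A mismatch limited to aliquots points toward a measurement problem. When whole-culture ratios agree, carry on with your nonaggregating strains. When they conflict, take your answer from the fully recovered cultures with the operon intact.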